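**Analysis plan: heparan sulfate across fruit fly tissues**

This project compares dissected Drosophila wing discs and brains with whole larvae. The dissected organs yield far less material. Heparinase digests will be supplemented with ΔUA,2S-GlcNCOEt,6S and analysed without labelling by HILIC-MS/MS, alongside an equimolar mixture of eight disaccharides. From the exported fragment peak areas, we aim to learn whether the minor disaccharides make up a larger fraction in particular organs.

Each exported area combines disaccharide from the tissue with any signal from what we added. Because the internal standard is constant, its contribution matters most in the smallest samples. Its closest analogue, ΔUA,2S-GlcNAc,6S, could therefore look enriched in wing discs and have the worst detection limit, perhaps by an order of magnitude. Optimising for the fragile trisulfated species would miss this. The effect is sparsely documented and its cause unproven, so we will assess it locally.

**Background.** The decisive injections are replicate blanks holding internal standard alone. They will run with solvent blanks ahead of concentrated standards, and we will examine every analyte's transitions. We will repeat them at half and double the spike, attributing proportional signal to the standard.

**Remedy.** Background matching authentic analyte in retention and fragment ratios suggests an impurity. Higher resolution cannot help, so we would reduce the spike or replace the lot or compound. Background eluting with the internal standard suggests co-isolation or in-source products, and we would revise the isolation window, fragments or gradient. All vials will then receive the lowest final concentration that gives reproducible areas.

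**Limits.** The ratio R will be summed analyte fragment area divided by internal standard area. Calibration will include 0.025, 0.05, 0.1 and 0.25 pmol and extend through the sample range. Uncorrected curves will be inspected for positive intercepts and flattening. With s denoting the standard deviation of spiked-blank ratios, we will estimate detection limits as 3.3s/slope and quantification limits as 10s/slope, then verify them with repeated low standards.

**Amounts.** Batches using one calibrant, set well above background, will be labelled semi-quantitative and calculated as amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

**Interpretation.** Whole-larva digest will be diluted to wing-disc levels with the spike unchanged. A fraction that grows on dilution will be treated as suspected background. Peaks indistinguishable from spiked blanks will be entered as not detected.

**Contingencies.** Poor sensitivity with clean blanks will prompt tests of sulfate loss, adducts, adsorption and matrix suppression. Changing the lot, spike or instrument will trigger reassessment.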